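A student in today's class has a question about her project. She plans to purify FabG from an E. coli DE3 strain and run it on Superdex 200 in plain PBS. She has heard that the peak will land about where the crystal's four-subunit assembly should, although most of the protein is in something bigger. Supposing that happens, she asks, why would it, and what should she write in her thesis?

She has heard correctly. Unreduced DE3 FabG is mostly a hexamer, and the column underestimates its mass by about a third.

Her question has two halves. We can say what the hexamer needs: a disulfide between subunits, which requires this strain's Cys167. Add DTT, or use the K12 protein with arginine there, and you get dimers and tetramers whose balance depends on concentration.

Why it elutes like a tetramer is unsettled. The two might have similar hydrodynamic radii, or the peak might hide a mixture. An elution volume cannot choose between those explanations, and agreement with a crystal does not turn it into a mass measurement.

So she should read residue 167 in her own construct, then run 10 µg on SDS-PAGE with and without β-mercaptoethanol, looking for an upper band that reduction removes. Next she should weigh the species, with and without DTT, by mass photometry near 100 nM and native mass spectrometry at several concentrations from 0.15 to 40 µM. Those masses go in the thesis, with variant, buffer, redox state and concentration.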